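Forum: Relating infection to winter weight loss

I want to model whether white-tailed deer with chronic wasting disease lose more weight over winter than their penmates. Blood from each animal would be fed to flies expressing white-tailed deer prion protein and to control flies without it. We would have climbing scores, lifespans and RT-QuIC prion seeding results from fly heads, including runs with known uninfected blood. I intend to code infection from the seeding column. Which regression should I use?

Your infection variable comes from the heads of blood-fed flies. In this line, infected deer blood speeds climbing decline and death but leaves heads negative, so carriers would land in your uninfected group and spoil any regression.

Code a deer as presumptively infected when its blood makes climbing fall faster than uninfected blood does, only in the transgenic flies. Shorter lifespans add support, and negative RT-QuIC subtracts nothing. Label the others "not detected". Misclassification rates remain uncertain, so confirm positives by lymphoid immunohistochemistry, then regress weight change on that status.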